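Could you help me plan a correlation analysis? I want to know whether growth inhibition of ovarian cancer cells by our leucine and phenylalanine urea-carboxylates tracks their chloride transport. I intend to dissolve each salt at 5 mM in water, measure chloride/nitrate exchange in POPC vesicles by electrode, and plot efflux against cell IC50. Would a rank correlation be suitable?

Yes, but change the stocks first. These salts give modest efflux from DMSO and reportedly none of significance from plain water, so you could end up ranking noise.

Use 5 mM DMSO stocks, starting at 10 mol% relative to lipid, and subtract matched solvent blanks. Since labs disagree about solvent effects, compare one active salt in triplicate from DMSO, water and 95:5 water/ethanol on the same vesicles. Remeasure any aqueous negatives from DMSO.

Unless an aqueous stock keeps up, correlate IC50 with the DMSO values at one common dose, stating stock solvent and concentration.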